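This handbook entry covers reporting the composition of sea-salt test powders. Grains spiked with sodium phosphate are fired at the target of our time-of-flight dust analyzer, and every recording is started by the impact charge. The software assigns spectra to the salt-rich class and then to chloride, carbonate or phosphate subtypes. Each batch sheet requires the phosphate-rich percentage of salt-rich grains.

Dividing by the whole salt-rich class is customary, but can understate phosphate when arriving Na⁺ triggers some recordings. That line is then lost, and phosphate grains lack the clusters that keep other salts recognizable. Here every recording starts on impact, so the customary calculation stands.

1. Count all N salt-rich spectra, because all cover the sodium line.
2. Count the k phosphate-rich members and report p = k/N as a percentage, since no trigger correction is needed.
3. Show sampling uncertainty with √[p(1−p)/N], or an exact binomial interval for small counts.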